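Dear colleague,

A labelled neuron in the piriform cortex of a G42 reporter mouse has a spike about a millisecond wide. In neocortex, the same label marks fast-firing cells whose spikes last less than half as long. Move the electrode, and the glow means another kind of cell.

Zebrafish offer a version involving age. At 36 hours, cxcr4b staining reveals the progenitors of two brain structures, the habenulae. Eight hours earlier it mostly shows pineal neurons, which can conceal the progenitors' absence. In each case, what a marker identifies depends on where or when you look. That brings me to your proposal.

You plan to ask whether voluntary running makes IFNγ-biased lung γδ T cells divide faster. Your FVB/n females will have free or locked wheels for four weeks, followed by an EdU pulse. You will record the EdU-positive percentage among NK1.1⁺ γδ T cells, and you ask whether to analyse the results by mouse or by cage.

Either analysis inherits a denominator defined by a single borrowed marker. For you, mouse strain matters as region does for the reporter and age for the embryo, though I am claiming no common mechanism. NK1.1 leans toward CD27⁺, IFNγ-biased cells in C57BL/6J. In FVB/n it leans toward CD27⁻, IL-17-biased cells, above all the lung's large Vγ6⁺ population, and we don't know why. You would probably be measuring mostly their division, and could miss a real change in the cells you care about.

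Treat the cage as your unit, since that is what receives the wheel, but change the gate first. Score EdU among all CD27⁺ γδ T cells, without demanding NK1.1, and report CD27⁻ cells separately. In a pilot, check that your gate holds few CD3-bright, PD-1-high cells, which would suggest Vγ6⁺ contamination, and stain stimulated aliquots for IFNγ and IL-17A before the running begins.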